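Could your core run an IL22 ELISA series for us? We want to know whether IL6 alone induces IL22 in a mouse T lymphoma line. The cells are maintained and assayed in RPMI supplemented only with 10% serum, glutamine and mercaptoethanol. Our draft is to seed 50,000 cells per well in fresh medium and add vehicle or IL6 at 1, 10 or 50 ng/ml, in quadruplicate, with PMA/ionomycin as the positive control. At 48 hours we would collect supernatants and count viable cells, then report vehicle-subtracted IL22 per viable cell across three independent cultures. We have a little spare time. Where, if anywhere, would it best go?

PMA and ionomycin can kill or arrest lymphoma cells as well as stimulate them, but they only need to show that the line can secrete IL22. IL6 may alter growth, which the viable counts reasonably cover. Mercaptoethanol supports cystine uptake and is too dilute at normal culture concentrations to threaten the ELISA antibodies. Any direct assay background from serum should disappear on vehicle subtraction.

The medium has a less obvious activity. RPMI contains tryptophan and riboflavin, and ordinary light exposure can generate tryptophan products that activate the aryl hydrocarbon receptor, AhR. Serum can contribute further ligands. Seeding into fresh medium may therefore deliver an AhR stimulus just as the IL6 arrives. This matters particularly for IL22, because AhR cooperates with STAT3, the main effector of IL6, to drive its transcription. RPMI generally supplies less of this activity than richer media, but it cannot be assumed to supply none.

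Does that possibility change the answer to your question? Any cultured cell responds against a background of nutrients and serum, so "IL6 alone" reasonably means that IL6 is the only stimulus added to ordinary medium. Which basal pathways support the response is a later question about mechanism. A maintenance cytokine or conditioned medium would be different, because you would then be adding two stimuli, and subtracting vehicle would leave any synergy in the result. Your cells, however, are both grown and assayed with only serum, glutamine and mercaptoethanol as supplements. There is no added partner to wash out or to cross with the IL6 doses.

The rest of the design supports that reading. Fresh medium removes accumulated secretions, the vehicle wells measure spontaneous release, and three doses cover a fiftyfold range. Quadruplicates handle pipetting variation, while three independent cultures show whether the response repeats.

Nothing here needs the spare time. Run the series as drafted, and state the medium when you report the result.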